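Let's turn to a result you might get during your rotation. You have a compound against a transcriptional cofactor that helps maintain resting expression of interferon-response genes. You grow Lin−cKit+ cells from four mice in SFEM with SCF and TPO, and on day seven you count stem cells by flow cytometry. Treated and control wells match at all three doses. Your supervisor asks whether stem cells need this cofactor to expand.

A culture reveals only those needs that its surroundings leave unmet. Albumin-containing media like SFEM encourage differentiation and inflammatory cytokine release, which may cover for lost basal interferon signaling. That explanation remains unproven, but a real dependence can stay hidden even at high doses. So before answering, repeat the treatment in low-inflammation polyvinyl alcohol medium, PVA, alongside SFEM, using the same donors. Divide treated by control stem cell numbers in each. Then test, across mice, whether the log ratio is lower in PVA. If so, your first experiment missed a medium-specific effect.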